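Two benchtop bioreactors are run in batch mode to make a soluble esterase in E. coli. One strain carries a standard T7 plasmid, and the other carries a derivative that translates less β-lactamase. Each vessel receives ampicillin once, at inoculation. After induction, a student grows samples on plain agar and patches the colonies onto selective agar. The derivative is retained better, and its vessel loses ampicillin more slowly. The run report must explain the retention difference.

1. What would a hasty report get wrong? It would credit prolonged selection, although both vessels may spend most of induction without inhibitory ampicillin.

2. What should the student do? Repeat both induced runs with and without ampicillin, patching every few hours at a dose that kills only plasmid-free cells. In each medium, calculate the derivative's resistant fraction minus the standard's.

3. How are those differences interpreted? A gap that narrows without ampicillin supports selection. An unchanged gap is independent of selection and probably reflects lighter marker burden, though that remains an inference.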